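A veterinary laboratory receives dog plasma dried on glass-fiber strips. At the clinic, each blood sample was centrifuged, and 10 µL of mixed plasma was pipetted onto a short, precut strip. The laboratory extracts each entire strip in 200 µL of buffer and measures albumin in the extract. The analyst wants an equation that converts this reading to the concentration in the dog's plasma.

When whole blood separates along glass fiber, protein recovery per area peaks beside the red cells, so the choice of piece matters. Here, a centrifuge did the separating and the entire measured deposit is extracted, so ordinary mass balance applies.

Plasma at concentration C deposits an albumin mass of C × 10 µL. Extraction releases a fraction r into 200 µL, giving a reading E = r × C × 10/200. Rearranging gives C = 20E/r. Determine r from identically dried controls of known concentration, and use the whole strip as planned.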